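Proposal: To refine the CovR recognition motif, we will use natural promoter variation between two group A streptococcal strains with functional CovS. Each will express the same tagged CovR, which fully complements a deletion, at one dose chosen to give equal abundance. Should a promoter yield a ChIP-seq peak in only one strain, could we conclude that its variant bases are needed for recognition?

Review: Many readers will ask whether the tag disrupts function, but full complementation reasonably answers them.

My difficulty is that a difference is credited to the target while the binder's state goes unmeasured. A protein controlled by modification can occupy identical targets differently in two hosts, even at equal concentration.

CovR phosphorylation can differ some fivefold between group B streptococcal strains with functional CovS, and may differ between yours too. Low levels can weaken promoter peaks while favouring other sites, so either strain could lack a peak for reasons unrelated to sequence. Irrelevant bases would then enter your motif. Findings vary among labs, so please establish whether this applies to your strains.

Equal abundance cannot support the inference. Budget for replicated ChIP-seq of each strain at both 50 and 200 ng/ml anhydrotetracycline, with Phos-tag measurements on cold, unboiled extracts and a heated control. Drop from your list of all-or-none variants any site that passes identical thresholds in each strain at either dose. In place of peak counts, compare enrichment at each site, treating promoters and non-promoters separately. Pay particular attention to sites with identical DNA: if they also differ, in step with phosphorylation, the remaining variants cannot yet be credited with the effect.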